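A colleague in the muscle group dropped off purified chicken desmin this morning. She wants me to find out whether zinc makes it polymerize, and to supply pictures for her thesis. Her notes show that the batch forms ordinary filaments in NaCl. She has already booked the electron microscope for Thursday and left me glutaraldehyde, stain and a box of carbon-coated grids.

A grid shows only what stays attached through blotting and washing. With vimentin, large zinc bundles can go almost entirely unseen on grids. I do not know whether desmin behaves likewise, so I will check before Thursday. I will mix protein and ZnCl₂ directly on slides, trying 0.5 and 2.5 mM final zinc, cover them, and inspect them wet and unwashed by differential interference contrast after 15 minutes. Zinc-only and protein-only slides will be my blanks, and fluorescent desmin can confirm any fibres. Her booking still suits the NaCl filaments.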